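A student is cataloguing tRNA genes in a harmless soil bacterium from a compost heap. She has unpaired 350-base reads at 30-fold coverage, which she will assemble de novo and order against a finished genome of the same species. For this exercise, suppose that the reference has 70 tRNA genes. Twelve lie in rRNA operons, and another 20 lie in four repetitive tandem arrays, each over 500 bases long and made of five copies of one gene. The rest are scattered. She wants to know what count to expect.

**What should she predict for the draft?**

She should predict about 38. The estimate is the reference total minus all tRNAs in rRNA operons and all those in repetitive arrays about a read long or longer, giving 70 − 12 − 20. A few may survive, so she should compare those loci with her contig breaks and calibrate on the median of several trusted, identically processed assemblies.

**Why shouldn't she keep one gene from each array?**

That assumes each repeat collapses neatly into a single copy. In practice, contigs end at repeats the reads cannot cross, and the leftover fragments may be too short to place during ordering. The whole locus tends to be lost. These loci occupy so little DNA that the draft can have almost its full length while lacking nearly half its tRNAs.

**Would 60-fold coverage bring her closer to 70?**

It would not, because additional 350-base reads still cannot bridge the repeats. Reads that span them should restore nearly the full count. With her present data, only missing tRNAs in unique sequence call for investigation.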